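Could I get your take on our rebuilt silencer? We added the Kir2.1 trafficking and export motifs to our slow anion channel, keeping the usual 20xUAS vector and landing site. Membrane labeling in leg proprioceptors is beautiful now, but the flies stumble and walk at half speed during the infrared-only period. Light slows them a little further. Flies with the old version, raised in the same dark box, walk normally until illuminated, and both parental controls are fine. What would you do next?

I'd lower the expression. Your best bet is that the channel leaks slightly in the dark, and better trafficking has put enough on the membrane to partly silence the proprioceptors all the time. That would also explain why light adds so little.

Move the same insert into 5xUAS and 10xUAS at the same landing site. While those are being made, try a weaker driver or rear at 18°C, testing at your usual temperature with matched controls.

There are three explanations to separate:

- Dark leak should track how much channel the adult has. Add tub-GAL80ts, rear at 18°C and induce adults at 29 to 30°C for 12, 24 or 48 hours. Stumbling that appears after induction in healthy-looking neurons fits leak, and a short induction may give you usable flies.
- Heavy expression may be damaging the neurons or disrupting their development. Compare cell counts, sensory dendrites and axon terminals with the old line. Missing cells or swollen processes favor damage, which calls for lower, adult-only expression.
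- The new flies may respond to stray light that the old ones tolerated, since slow channels accumulate in the open state. This is the quickest check, so do it first: cover indicators and screens, long-pass filter the infrared source, and let loaded flies rest in darkness for 30 minutes. Recovery means you need better lightproofing.

Include siblings without added retinal, too. Normal walking would implicate functional channel, although continued stumbling is inconclusive because ordinary food supplies some chromophore. Proving leak would take a recording showing increased conductance in darkness.

Choose the replacement by normal dark walking and a large light response, even if its labeling looks dim. If no dose gives both, try each motif separately or switch to standard GtACR1. Meanwhile, keep collecting data with the old version, which already has the baseline you need.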